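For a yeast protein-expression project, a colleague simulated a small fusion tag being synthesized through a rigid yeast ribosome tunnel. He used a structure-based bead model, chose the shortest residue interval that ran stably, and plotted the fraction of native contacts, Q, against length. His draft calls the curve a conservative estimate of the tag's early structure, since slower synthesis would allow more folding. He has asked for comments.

Treating a rushed simulation as conservative is common, but it overlooks the time needed to move chain out of the tunnel. Rapid addition can increase Q, apparently because residues back up and touch. The evidence is narrow, so measure the effect for this tag.

Repeat at a tenfold longer interval, with roughly 40 independent runs per setting, and compare mean Q and error bars at matching lengths. Continue lengthening until another tenfold increase changes nothing detectable. Report that profile, and remove the claim that the original is a lower bound.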